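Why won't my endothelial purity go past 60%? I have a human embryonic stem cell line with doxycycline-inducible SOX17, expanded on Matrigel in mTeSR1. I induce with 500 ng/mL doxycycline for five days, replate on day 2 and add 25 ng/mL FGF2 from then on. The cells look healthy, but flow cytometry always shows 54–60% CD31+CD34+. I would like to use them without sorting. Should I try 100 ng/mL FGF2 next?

Best answer: The detail that stands out is mTeSR1. The medium used before induction affects conversion, and this one may be costing you roughly 30 percentage points. More FGF2 is unlikely to help, because its benefit levels off around your present dose. Move the cells into albumin-free E8 for several passages, starting with three, and then induce exactly as before. The evidence comes from a single line and the cause is unknown, so keep a sister culture in mTeSR1 and compare CD31/CD34 co-staining on the same harvest day.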